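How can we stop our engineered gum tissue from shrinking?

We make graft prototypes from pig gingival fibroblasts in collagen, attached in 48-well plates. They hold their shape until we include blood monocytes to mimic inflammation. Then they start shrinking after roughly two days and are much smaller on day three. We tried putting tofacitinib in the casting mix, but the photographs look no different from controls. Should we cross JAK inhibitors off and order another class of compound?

Try withholding the drug for the first day before you give up on it. With fibroblasts and monocytes in attached collagen, the same tofacitinib concentration can do little at casting and prevent most shrinkage when added at 24 h. Don't move every compound later, though, because the TGF-β receptor inhibitor SB-505124 works early and loses its effect when delayed.

TGF-β may initiate the process and JAK-activating cytokines may take over, but that doesn't explain why early tofacitinib fails. It might be lost, the cells might adapt, or it might have opposing early effects on monocytes. Continuous treatment is therefore no guaranteed fix.

Here is what I would do.

1. Leave all drugs out of the mix. Use 250 µL per gel, with roughly 200,000 fibroblasts and one million monocytes. Allow 1 h at 37°C, then add 750 µL medium without detaching anything. That is time zero.
2. For every pig, prepare three vehicle, three early and three late wells. Also run fibroblasts alone, which should hold their shape, and co-cultures given 5 µM SB-505124 immediately as an inhibition control.
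3. Give the early wells 10 µL of 100 µM tofacitinib, about 1 µM once you count the gel. The vehicle and late wells get solvent.
4. At 24 h, put that dose into the late wells and solvent into the others. Leave the old medium in place so secreted factors remain.
5. Photograph daily, and check that controls were still full size at the late addition.
6. At 72 h, work out 100 × (uncontracted area − final area) / uncontracted area. Average the triplicates and compare within pigs. Base your decision mainly on late versus vehicle.

If they still shrink, check in sister gels that phospho-STAT3 was actually suppressed. Extra wells treated at both times can help distinguish fading drug from a consequence of early treatment.

This pattern has only modest support, and I can't promise it holds in pig gingiva. Use your untreated photographs to define the quiet period and try several starting times within it.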